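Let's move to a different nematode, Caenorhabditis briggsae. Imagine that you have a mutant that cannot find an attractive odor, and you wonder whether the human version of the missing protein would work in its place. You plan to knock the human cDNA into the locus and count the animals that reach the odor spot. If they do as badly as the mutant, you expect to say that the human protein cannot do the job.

Remember that you are testing a protein and a way of expressing it at once. Sequencing and finding full-length RNA won't separate the two. We know this from C. elegans, where human PTEN set between the promoter and 3′ UTR of daf-18 can look like no gene at all. Keep that promoter, put GFP::T2A ahead of the cDNA, follow it with the unc-54 3′ UTR and leave the selection cassette in, and behavior comes back at least partway. It's the same cDNA, still at single copy.

Which change did it? We don't know, and that's why I would borrow all of them. You are changing both gene and species, though, so you must check that the design works for you. Run your normal human sequence beside wild type and a matched null on one day, before making any variants.

Suppose it still fails. Overexpress the cDNA from an extrachromosomal array in the null's relevant sensory neurons. Rescue there doesn't guarantee success with one copy, but it makes expression worth reworking. So start with the full construct, and never declare a protein incapable on one failed knock-in.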